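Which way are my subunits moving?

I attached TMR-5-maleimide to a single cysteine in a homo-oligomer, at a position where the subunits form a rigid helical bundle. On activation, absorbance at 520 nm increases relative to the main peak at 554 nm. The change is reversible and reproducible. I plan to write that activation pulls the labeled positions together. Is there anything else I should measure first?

Best answer: Yes, measure proximity independently. Your band comes from H-dimers, which need two dyes to lie face to face. With almost no linker, TMR can be held close to a neighbor yet be unable to stack. Opening can supply the missing freedom, so your sites might actually be separating.

Make two batches, with 0.05–0.1 and 0.4–0.6 dye per subunit. In each state, record polarized intensities and calculate r = (IVV − G·IVH)/(IVV + 2G·IVH), where G = IHV/IHH and the letters give excitation and emission polarizer directions.

Nearby identical dyes exchange energy by homo-FRET, lowering r in the heavily labeled batch. If activation raises that value toward the lightly labeled one, the sites separate. If it falls further, they approach.

Before trusting either outcome, confirm that the light batch barely changes and that mean lifetime is steady across batches and states. A shortened lifetime can raise r by itself.

Support for reversed stacking is limited and its explanation tentative, so use known conformations to learn what your band marks.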